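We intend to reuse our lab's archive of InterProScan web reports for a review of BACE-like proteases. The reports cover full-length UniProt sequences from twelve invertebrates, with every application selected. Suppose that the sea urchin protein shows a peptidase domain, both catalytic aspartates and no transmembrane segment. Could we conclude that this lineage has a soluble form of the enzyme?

That conclusion would rest on something being absent from a report about a sequence already in the provider's database. Such a report may be retrieved instead of calculated, and can then contain only what the provider chose to keep. An analysis that was never included looks just like one that found nothing, whichever boxes were ticked.

In your case, the domain match would be sound, but the empty space after it could be hiding a perfectly good anchor. You would be announcing a soluble enzyme on the strength of a test that may never have run.

The InterProScan web service of around 2013 could drop every transmembrane helix, without warning, when a query was identical to a UniProt entry. A single substitution restored them. This was attributed to licensing, probably because recognised sequences received stored matches without the licensed predictors. Nobody has a failure rate, so you can't estimate how much of your archive is affected.

Label the sea urchin protein, and every other archived negative from an unchanged UniProt sequence, "undetermined". Then put the original sequences through TMHMM and SignalP themselves. A helix near the C terminus, past the catalytic domain, would support anchoring, whereas one at the N terminus may be only a signal peptide. If TMHMM runs on the complete sequence and finds no anchor, you can write "predicted soluble".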